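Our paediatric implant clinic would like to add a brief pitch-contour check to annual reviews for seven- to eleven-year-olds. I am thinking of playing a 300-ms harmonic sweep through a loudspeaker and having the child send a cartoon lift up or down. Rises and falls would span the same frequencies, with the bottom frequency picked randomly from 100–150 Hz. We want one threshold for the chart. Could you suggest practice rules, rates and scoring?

The biggest improvement is to replace the lift with a spot-the-different-sound game. Your matching and randomising make height irrelevant, yet children go on using it for gentle sweeps. From the bottom to the top of your base range, expect rises to gain and falls to lose some 15–30 percentage points. Making everything steep won't rescue the test, because implanted children often answer "up" to steep falls. The game below gets rid of most of both effects.

1. Show a parent frog and two young frogs. The parent makes the reference sweep, one youngster copies it, and the other reverses it. Ask which youngster sounded different, randomising its position.

2. Give all three sounds the same lowest and highest fundamental frequency. Pick a new base from 100–150 Hz only when a new trial begins.

3. Separate the 300-ms sounds by 300-ms silences, and jitter each one's level by ±3 dB. A conspicuously loud or quiet frog might tempt a child, so explain that loudness doesn't count.

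4. Train at 128 semitones/s until 80% of 20 trials are right. Failing that, try 256. If the child still cannot manage, stop and chart that no threshold was obtained.

5. Test 2, 4, 8, 16, 32, 64 and 128 semitones/s, ten times per direction, then shift the range if necessary. Offer breaks during these 140 trials.

6. Fit a Weibull function to each direction. Usable Gaussian priors are 50 ± 10% for the floor and 0 ± 30% for lapses. Look at the points too, since these fits cannot bend downwards.

7. Chart the rate at which sensitivity reaches d′ = 0.77. Hearing children come in near 5 semitones/s and implanted children around 30, with a wide spread, so those figures are only for orientation.

If a therapist specifically needs direction naming, keep your matched ranges and use that same d′, which gives a similar threshold and mostly avoids the steep-fall errors. For annual reviews, build the frog game.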